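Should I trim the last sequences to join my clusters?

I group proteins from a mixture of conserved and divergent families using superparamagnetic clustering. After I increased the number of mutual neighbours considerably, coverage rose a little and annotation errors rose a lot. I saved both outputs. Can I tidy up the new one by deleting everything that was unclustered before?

That may remove mostly correct assignments. A larger K also adds links to established clusters, whose members can account for most new errors. This pattern has limited evidence behind it, so check yours: error change = change among shared sequences + errors among gained − former errors among lost.

To gain coverage while protecting earlier assignments, step through K=2, 6, 20, 64 and all neighbours. After each round, freeze the clusters that melt without splitting further. Carry forward only each cluster's most central member, together with everything still unassigned.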